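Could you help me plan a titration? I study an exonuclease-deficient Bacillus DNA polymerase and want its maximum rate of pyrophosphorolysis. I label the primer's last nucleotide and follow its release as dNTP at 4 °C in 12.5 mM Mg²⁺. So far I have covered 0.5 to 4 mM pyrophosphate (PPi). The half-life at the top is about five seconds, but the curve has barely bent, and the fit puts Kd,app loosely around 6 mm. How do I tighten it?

Keep PPi and Mg²⁺ apart until time zero. You need about 12 mM PPi, twice Kd,app, and only about 5 mM stays dissolved with magnesium. However, precipitation takes roughly 30 seconds, long enough for several of your half-lives. More replicates below 4 mM would barely constrain the plateau.

Confirm that PPi does not bind without metal, then add it to magnesium-free enzyme–DNA. Start with Mg²⁺ plus 20 µM of the matching unlabeled dNTP, which prevents label reincorporation and further shortening. Time the onset of turbidity in your buffer and quench every sample before it.

Fit single exponentials, then fit k = kmax[PPi]/(Kd,app + [PPi]). Do not scale the rates by calculated metal occupancy. If a slower step such as nucleotide release limits the rate, the hyperbola can hold even as PPi approaches total Mg²⁺.

The evidence for this comes from one enzyme, so check yours. Stalled late points suggest precipitation, while falling early rates call for a repeat with more Mg²⁺. Report both constants as apparent.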